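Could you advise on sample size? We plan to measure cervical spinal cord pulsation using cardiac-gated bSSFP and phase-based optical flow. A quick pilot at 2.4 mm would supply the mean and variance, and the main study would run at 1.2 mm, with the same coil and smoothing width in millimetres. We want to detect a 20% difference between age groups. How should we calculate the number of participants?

Before calculating, notice that you would carry an amplitude from one voxel size to another, using a method that reads motion out of intensity. Where a voxel spans two materials, its brightness can vary for reasons other than displacement, and the software may count that too. Larger voxels therefore needn't average the answer down.

The cord is a narrow structure bathed in pulsating fluid, so I suspect that your pilot could overstate its movement. Twenty percent of an inflated mean is too large a target difference, which could leave you underpowered. The variance might not transfer either.

In the brain, estimates can rise once voxels exceed about 1.8 mm, despite matched matrix and smoothing, probably because of partial volume. That evidence is qualitative, and the limit for the cord is unknown. Run the pilot at 1.2 mm with the final settings, include repeat scans, and calculate your numbers from those data. If you still want the quicker sequence, scan the same volunteers at both resolutions first. The difference should be no greater than scan-rescan variability before you let one stand in for the other.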